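# Finding where a poorly retained Golgi protein is degraded

To test for lysosomal degradation, you would usually add bafilomycin A1 and expect the rescued protein to accumulate in lysosomes. Prolonged treatment can instead partly rescue it in the Golgi, so its location after treatment need not reveal where it is normally degraded.

Without its partner LYSET, the Golgi enzyme GNPTαβ falls by about 70%. In LYSET-knockout SKMEL30 cells given 100 nM bafilomycin for 16 hours, it stains in the Golgi rather than in lysosomes. The evidence is unquantified staining in one cell line. One guess is that the drug blocks Golgi exit. Alternatively, the protein may leave and return while staining misses a lysosomal pool.

How far this extends to other proteins or doses isn't established. The usual approach still works in LYSET-knockout HAP1 cells, where bafilomycin stabilizes GNPTαβ in lysosomes. Shorter treatment is not necessarily safe, because one hour moves the cycling protein TGN46 partly out of the Golgi in HeLa cells.

Whatever the cause, look for delivery without bafilomycin.

1. **Start by searching untreated cells for fragments.** Blot the endogenous protein through a C-terminal tag, using long exposures. Look for small tagged bands that stand out in mutant cells against wild type. For GNPTαβ-3HA in HEK293T cells, expect 15–20 kDa. These bands are probably digestion products, but they do not show where digestion happens.

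2. **Isolate lysosomes from untreated wild-type and mutant cells.** For magnetic isolation, load dextran-coated magnetite for 24 hours and chase for 24 hours. Blot for precursor, mature protein and fragments. LYSET-knockout HEK293T lysosomes hold more cleaved and uncleaved GNPTαβ than wild-type lysosomes, along with fragments. Isolation thus reveals delivery that staining misses in SKMEL30 cells, although both cell line and epitope differ.

3. **Run a parallel protease-inhibitor arm.** Give E64d, leupeptin and pepstatin A for 24 hours before both isolation and staining. Low signal in untreated lysosomes does not exclude delivery, because digestion can leave too little to detect. In GOLPH3/GOLPH3L knockouts, inhibitors reveal LYSET in crude lysosomal fractions from HAP1 and HEK293 cells, but reveal GNPTαβ only in HAP1. Keep the untreated arm for the fragment search.

4. **Compare the staining.** Stain untreated, protease-inhibited and bafilomycin-treated mutant cells with Golgi and lysosomal markers. Include wild-type cells, plus target-knockout controls because antibody background can appear near the Golgi.

If lysosomes stain under both treatments, take that as support for delivery. If they stain with protease inhibitors while bafilomycin gives Golgi signal, trust the protease-inhibitor result. If neither treatment gives lysosomal staining, decide from the lysosome blots. Conclude that delivery occurs if mutant lysosomes hold extra protein or fragments in either arm, and otherwise leave the route open.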